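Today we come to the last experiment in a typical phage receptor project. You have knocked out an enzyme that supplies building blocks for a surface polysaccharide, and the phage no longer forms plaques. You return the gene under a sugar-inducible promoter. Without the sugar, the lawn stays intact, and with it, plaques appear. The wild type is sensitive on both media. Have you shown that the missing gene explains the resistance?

You have not, because the sugar alone may repair the phenotype. Your wild type cannot warn you, as it has no defect to repair. Some of you will object that the metabolic map offers no bypass, or that the mutant makes no measurable polymer on that sugar. But a sugar can rescue by an unknown route, and a phage may need less receptor than your assay detects.

Ask the cells directly. Take the wild type, the mutant with empty vector and the complemented mutant, and titer every phage on all three, with and without inducer. Divide each titer by the wild-type titer on that medium.

Now look at the mutant that received the sugar but no gene. If it remains resistant, the rescue belongs to the gene. If it improves somewhat, only the further improvement counts. If it matches the complemented strain, start again with a native promoter or a non-sugar inducer. We know of this effect from limited, qualitative evidence, so let that plate tell you whether your organism shows it.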